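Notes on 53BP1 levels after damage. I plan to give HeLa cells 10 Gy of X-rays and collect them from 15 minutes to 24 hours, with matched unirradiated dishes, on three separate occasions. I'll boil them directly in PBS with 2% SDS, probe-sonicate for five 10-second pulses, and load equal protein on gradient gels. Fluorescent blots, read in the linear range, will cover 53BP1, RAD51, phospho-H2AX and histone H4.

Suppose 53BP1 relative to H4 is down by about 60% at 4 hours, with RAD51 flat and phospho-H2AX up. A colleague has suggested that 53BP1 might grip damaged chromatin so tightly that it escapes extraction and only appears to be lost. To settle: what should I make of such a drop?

I'll start with what differs between irradiated and control cells besides the amount of 53BP1. Its location certainly does, since it gathers on damaged chromatin. An extraction error therefore wouldn't automatically cancel against the matched dishes, and H4 wouldn't correct a loss specific to 53BP1. With a mild lysis and a discarded pellet, I'd take my colleague's idea seriously.

Here, though, more than half the 53BP1 would have to resist boiling in 2% SDS and then stay out of the sample after sonication. It holds on through noncovalent contacts with modified histones, and this treatment unfolds both partners and takes the nucleosomes apart. Sonication shears the DNA, and I'm loading whole lysate. X-rays do create some covalent protein–DNA crosslinks, but at 10 Gy these should involve far too little protein to matter.

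The other difference is that damaged 53BP1 is heavily phosphorylated, which could shift the band or weaken antibody binding. A shift is small for a protein this large, and I can include it by measuring the whole band region. Masking would need most molecules to be modified within the epitope, which is unlikely for an antibody against a broad region, though worth checking with a second one if mine targets a short peptide containing a phosphorylation site. Transfer of such a large protein is inefficient, but phosphorylation should barely alter that, so this error should largely cancel on the same membrane.

I would read the drop as a real fall in full-length 53BP1, to about 40% of control at 4 hours. Phospho-H2AX confirms the damage response, and steady RAD51 argues against general protein loss. Incomplete extraction isn't a credible explanation with this lysis. The blot doesn't tell me why the level falls, so I'd use a cycloheximide chase and proteasome inhibition before calling it accelerated degradation.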